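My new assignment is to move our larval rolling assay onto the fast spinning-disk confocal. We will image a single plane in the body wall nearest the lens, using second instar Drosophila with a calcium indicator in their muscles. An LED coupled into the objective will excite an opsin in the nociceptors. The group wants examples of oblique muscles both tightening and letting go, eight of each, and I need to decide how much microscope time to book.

Sixteen rolls sounds sufficient, but that assumes the animal behaves without regard to where my lens is. The lens is also the source of the noxious signal, and larvae roll toward that input. The wall I can see will therefore usually be shortening into the bend. Changing to a spinning disk preserves both ingredients, namely stimulation from the viewing side and a view of only that side.

I should expect roughly 80% contracting views. At about six rolls per relaxing view, eight examples means booking for around fifty. That estimate comes from one preparation and may shift on this instrument, so I will count phases after the first session. If time is tight, I will ask for larvae with the opsin in Goro command neurons, since driving those can produce either view.

I will acquire near 60 frames per second and give rotation direction and visible phase their own columns, because an even split in one says little about the other. Contracting views will supply onsets, defined by brightening together with shortening. Relaxing views will be analyzed separately, and any muscle that stays dark will be listed as undetected in that phase.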